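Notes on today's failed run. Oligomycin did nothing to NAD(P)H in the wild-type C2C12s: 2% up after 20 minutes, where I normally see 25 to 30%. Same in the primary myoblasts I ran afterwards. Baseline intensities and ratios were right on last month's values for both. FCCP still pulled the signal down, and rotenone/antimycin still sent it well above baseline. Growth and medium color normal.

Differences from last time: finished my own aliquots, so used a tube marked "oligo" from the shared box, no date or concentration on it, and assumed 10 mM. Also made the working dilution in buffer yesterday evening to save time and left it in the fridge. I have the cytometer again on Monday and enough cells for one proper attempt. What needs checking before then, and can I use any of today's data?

The shared tube is my main suspect. Normal baselines and responses to FCCP and rotenone/antimycin in both cell types largely clear the cells and cytometer. "Oligo" could be much weaker than 10 mM, degraded, or even an oligonucleotide. The overnight dilution comes second, since oligomycin is poorly soluble in water and can precipitate or stick to plastic. Fresh stock, diluted on the day, fixes both.

1. I'll order oligomycin now, or borrow a labeled aliquot that has worked recently. New powder goes into DMSO at 10 mM, in dated, single-use aliquots at -20°C.

2. If I can get a Seahorse or oxygen electrode and any spare respiring cells, I'll confirm that 1 to 2 µM cuts oxygen consumption. Testing a fresh dilution of the shared tube alongside would separate the two causes, but isn't worth Monday's cells.

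3. On Monday, I'll dilute into warm buffer just before use and run a small C2C12 pilot with vehicle, my usual dose and three times that dose, for 20 minutes at 37°C. I'll commit the rest once I see the usual 25 to 30% rise.

4. If the pilot is flat, I'll check temperature, buffer substrates and time in suspension, then try a second known stock. Failing that, I'll collect baseline, FCCP and rotenone/antimycin only. Keeping a flask going will cover a repeat.

Today's baselines are usable, as are the FCCP and rotenone/antimycin results from separate tubes. If I added those drugs after the unknown "oligo", they only count as evidence that the assay worked. I'll exclude the oligomycin values and anything calculated from them, recording the reason as an unverified reagent.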